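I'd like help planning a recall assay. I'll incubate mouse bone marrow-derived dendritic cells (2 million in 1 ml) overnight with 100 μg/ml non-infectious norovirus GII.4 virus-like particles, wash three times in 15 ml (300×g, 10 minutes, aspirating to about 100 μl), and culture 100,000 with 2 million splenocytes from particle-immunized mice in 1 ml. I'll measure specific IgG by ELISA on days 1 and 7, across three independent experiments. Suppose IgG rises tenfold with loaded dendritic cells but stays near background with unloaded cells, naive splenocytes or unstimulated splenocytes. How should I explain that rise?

The ELISA responds to particle-binding IgG in the supernatant, whatever prompted its secretion. Plasma cells already present in an immunized spleen could supply some without any recall response. If they explained the rise, however, unstimulated splenocytes or those given unloaded dendritic cells would show it too. Both stay near background, and the naive control shows that priming is required.

Free particles carried through the washes could stimulate memory B cells directly, and would give the same control pattern even if the dendritic cells contributed nothing. The question is therefore how much survives. Each wash from 100 μl into 15 ml dilutes the fluid about 150-fold, so three give roughly three-million-fold. Starting with 100 μg leaves about 30 pg, and transferring one twentieth of the cells delivers roughly 1.5 pg into the 1 ml culture. Individual particles do not pellet at 300×g. Even washing a hundred times less efficiently would leave only about 0.15 ng/ml, below the nanogram to microgram per ml concentrations ordinarily used for recall. Free carryover is thus an unlikely source of a tenfold rise, and far too small to mask much antibody in the ELISA. Adding final-wash supernatant to primed splenocytes would confirm this cheaply.

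The dendritic cells may also retain intact particles and display or release them to B cells, as well as presenting peptides to helper T cells. This could contribute substantially, but it is still antigen delivery by the loaded cells, and only limits claims about the precise route.

The rise is best explained as an antigen-specific recall response driven by particles associated with the dendritic cells. Primed B cells become antibody-secreting cells over the week, probably with help from memory CD4 T cells. Establishing that T-cell dependence would require CD4 depletion or MHC class II blockade.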